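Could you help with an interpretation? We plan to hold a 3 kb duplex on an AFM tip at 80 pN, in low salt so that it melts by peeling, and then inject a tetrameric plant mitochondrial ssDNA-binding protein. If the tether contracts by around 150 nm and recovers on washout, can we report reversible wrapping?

Your cantilever fixes the total force, but it cannot tell how many paths carry it. When a second path joins in, the strain on the first falls, and it rises again when the connection breaks.

The peeled strand, usually still attached, offers that second path. A tetramer gripping both strands could produce both contraction and recovery, and you would report wrapping that might be slight or absent. I don't know that your protein does this, and even in optical tweezers such bridging is only inferred.

Still, halving the tension from 80 pN shortens ssDNA by about 0.05 nm/nt, which over 3,000 nucleotides is your 150 nm. Confirm that figure with a polymer fit in your buffer. A match would make load sharing the leading explanation. Before claiming wrapping, repeat on a tether with no complement, at matched force, buffer and occupancy, and use only the contraction that survives.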